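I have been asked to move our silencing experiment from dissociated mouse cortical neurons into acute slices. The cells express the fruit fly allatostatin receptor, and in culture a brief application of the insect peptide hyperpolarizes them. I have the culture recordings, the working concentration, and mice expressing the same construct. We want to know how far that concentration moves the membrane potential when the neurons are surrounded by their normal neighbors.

The receptor comes from a fly, and mouse cortex does not supply its ligand. That settles the concern I would normally have about moving a modulator into tissue. When neighboring cells release the substance continuously, they can saturate the response before I add any, so a dose that works in culture does almost nothing. With nitric oxide, for example, I would suppress synthesis and try the dose again before blaming the circuit.

Here the receptors are unoccupied until I open the perfusion line. There is no local production to suppress, and the ordinary comparison will do.

I will patch expressing cells, wait for a stable baseline, and apply the culture concentration. For each cell I will subtract the potential before application from the potential at a fixed time afterward, measuring between spikes, and then check washout. Slices without the construct will serve as controls. If the response is small, I will look at receptor expression, peptide penetration, and how close the cells already rest to the potassium equilibrium potential.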